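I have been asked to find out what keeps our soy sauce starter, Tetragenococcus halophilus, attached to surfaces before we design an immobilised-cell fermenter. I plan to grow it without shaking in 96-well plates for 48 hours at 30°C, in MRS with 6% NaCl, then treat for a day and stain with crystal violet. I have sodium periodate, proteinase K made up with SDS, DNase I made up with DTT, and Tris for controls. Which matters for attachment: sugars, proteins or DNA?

My instinct is to look for three drops and compare them, but in this system only the DNase I preparation lowers staining. Periodate and proteinase K with SDS both raise it. Crystal violet reflects dye binding as well as how much survives washing, so darker wells won't tell me that more cells attached, or that sugars and proteins are missing. I could wrongly dismiss both when choosing a carrier.

To lower the signal, I'll add 10 µl of DNase I stock (1 mg/ml in 0.1 M Tris with 1 mM DTT) straight into each well at 48 hours and leave it for 24 hours.

My controls need changing too, since plain Tris can't separate an enzyme from its additive. Each reagent gets its complete buffer, including DTT for the nuclease and SDS for the protease.

Untreated biofilm is still growing quickly on that third day, so a drop could be either removal or slower accumulation. I'll give the fermenter team the DNase I result as "reduced staining", and keep sugars and proteins on the candidate list if their wells darken.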